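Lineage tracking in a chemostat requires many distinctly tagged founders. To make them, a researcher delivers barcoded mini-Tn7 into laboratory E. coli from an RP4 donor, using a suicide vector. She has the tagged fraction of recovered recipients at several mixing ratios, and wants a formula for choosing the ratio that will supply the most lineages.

Tagged founders arise from recipients that both integrate the DNA and survive. Let N be the viable count without donors, S(r) the relative survival at donor ratio r, and f(r) the tagged fraction of survivors. The yield is then

Y(r) = N × S(r) × f(r).

Maximising f assumes that S is constant. However, ordinary suicide vectors lack entry exclusion, so repeated mating can kill recipients. Since f must level off while S can keep falling, extra donors can reduce Y.

The remedy is to permit the first transfer and limit later ones. RP4 trbK does this when expressed in the recipient, so place it within the delivered transposon, behind a suitable promoter and ribosome-binding site. It persists there, so check its fitness effect. Backbone placement might give neutral tags, but its protection is unproven.

To verify the benefit with Tn7, compare vectors with and without trbK at 1:1, 10:1 and the intended ratio, in triplicate, fixing recipient input and time. Counterselect donors and calculate S as viable recipients divided by N. Maximise Y, then confirm diversity by counting unique barcodes.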